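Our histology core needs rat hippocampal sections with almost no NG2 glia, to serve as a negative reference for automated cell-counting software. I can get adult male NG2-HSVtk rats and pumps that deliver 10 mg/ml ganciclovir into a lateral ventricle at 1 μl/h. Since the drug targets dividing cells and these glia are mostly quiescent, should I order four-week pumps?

Plan on two days. Although under 1% of these glia divide at rest, that continuous infusion removes over 99% of them from the hippocampus of these rats in that time, so quiescence is no guide to the wait. Expect considerable neuronal damage in the sections as well. Not all labs get the same result, so verify yours by manually counting NG2/Olig2 double-positive cells on the infused side, against transgenic littermates given vehicle. Olig2 keeps NG2-positive pericytes out of the tally. Collect at 48 hours and bank the blocks whose depletion you have confirmed.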